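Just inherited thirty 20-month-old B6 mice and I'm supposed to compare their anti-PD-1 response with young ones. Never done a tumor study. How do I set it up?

Use MC38 flank tumors in four groups: old and young, each given anti-PD-1 or isotype. Allow 15 per group, with young controls aged 8 to 12 weeks and matched for sex and substrain. Get protocol approval, then practice on about ten spare young mice to confirm tumor take and response before committing the old ones.

- Weigh and examine the old mice, excluding those with masses, severe dermatitis or weight loss. Don't regroup males, as they fight.
- Inject 5 × 10⁵ mycoplasma-free cells in 100 µL PBS under the shaved flank skin. Keep cells on ice, resuspend often, and alternate old and young cages.
- Randomize within each age at 50 to 100 mm³, usually around day 7 to 10.
- Give 200 µg RMP1-14 or rat IgG2a isotype intraperitoneally every three days for four doses.
- Weigh and measure three times weekly, ideally blinded, using length × width²/2 for volume.
- Follow your approved endpoints, commonly 1,500 mm³, ulceration, poor condition or 15 to 20% weight loss.

Compare each age with its own isotype group and test the age by treatment interaction, because age alone can change tumor growth. Necropsy every old mouse, since hidden lymphoma is common and can explain an outlier, and freeze viable splenocytes for later questions.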